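How can a suppressed cell come to look normal? Grow mixed blood cells in low oxygen, and their natural killer cells release fewer granules on day three. By day seven, release matches the controls and the interferon deficit has reversed, the latter probably because dividing controls lose output. Which day you look decides what you see.

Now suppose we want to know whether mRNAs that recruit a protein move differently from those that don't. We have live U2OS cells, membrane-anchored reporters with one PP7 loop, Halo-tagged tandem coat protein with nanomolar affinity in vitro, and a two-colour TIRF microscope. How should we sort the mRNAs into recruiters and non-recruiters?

We are about to give a lasting label to something that may be temporary, and any such label depends on when we happen to look. An mRNA between visits is like that week-old culture: it tells us little about its past. Sort by a snapshot, and real recruiters land among the negatives, blurring any difference in movement. Our events also recur at unpredictable moments, so there is no best day three to choose.

What you have to know is that this protein leaves a loop after about 3.6 s on average, for reasons nobody has established, and that fresh molecules keep arriving. So label with about 100 nM ligand and watch every 2 s for five minutes. Call an mRNA a recruiter if it colocalises for 8 s at least once, and keep that label when the spot goes dark.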